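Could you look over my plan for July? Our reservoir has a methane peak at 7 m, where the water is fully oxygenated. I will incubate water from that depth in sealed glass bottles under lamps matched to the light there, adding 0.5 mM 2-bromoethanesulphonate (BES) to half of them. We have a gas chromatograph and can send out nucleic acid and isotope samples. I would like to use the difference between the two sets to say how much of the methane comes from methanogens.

Measure the methanogens directly, and report the bottle difference only as the net effect of BES until you have that evidence. In lit, oxygenated water, BES can itself raise methane production, sometimes many-fold and without detectable methanogen activity. Your comparison measures:

control rate − BES rate = eM − S

M is methanogenic production, e is the fraction inhibited, and S is the extra net production BES causes elsewhere. Since S could offset eM, equal rates put no ceiling on M, even if the inhibitor works perfectly.

1. Collect samples for mcrA and 16S rRNA genes and transcripts at the start and end, especially from unamended bottles. Give this priority. Absence of methanogens, with adequate detection limits, supports a minor role. Expression together with a drop under BES supports a contribution of undetermined size.

2. Run control and BES bottles in light and darkness, plus a high-light set at about 500 µmol photons per square metre per second. Similar rises under BES and high light suggest phototrophs, although light also inhibits methane oxidation. As a precaution against abiotic production, include sterile-filtered water with and without BES.

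3. Sacrifice triplicates several times within the first day, monitoring oxygen. Compare slopes with two-sided tests, and use piecewise regression for longer runs.

4. Compare transcripts of phnJ (methylphosphonate cleavage), pmoA (methane oxidation) and the pigment synthesis reductases DPOR and COR, all normalized to recA. Higher DPOR and COR under BES warn that other organisms are responding.

5. Where oxidation is negligible, calculate each source signature from methane concentrations (C) and carbon isotope values (δ): δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial). BES-stimulated methane can be as light as methanogenic methane, so this alone cannot identify methanogens.

6. Repeat on other dates. Stimulation varies too much for a fixed correction.

The phototroph explanation rests on limited correlation, and cancellation is an inference, so let your own controls and transcripts guide the interpretation.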